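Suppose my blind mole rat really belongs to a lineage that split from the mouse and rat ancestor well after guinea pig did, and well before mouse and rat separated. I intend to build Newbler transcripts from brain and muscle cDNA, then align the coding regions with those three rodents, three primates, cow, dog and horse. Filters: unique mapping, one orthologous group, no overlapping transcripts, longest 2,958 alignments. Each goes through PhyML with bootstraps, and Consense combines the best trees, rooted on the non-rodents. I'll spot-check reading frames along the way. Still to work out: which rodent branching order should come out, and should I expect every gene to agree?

Combining gene trees by consensus works best with true orthologues, enough informative sites per gene, and speciation events separated widely enough for ancestral variation to sort. Long mammalian coding sequences generally supply the sites, and the mapping and orthology filters remove most paralogues and redundant transcripts. The supposed history supplies the spacing. Incomplete lineage sorting could favour a wrong tree only with very short internal branches, whereas millions of years represent a great many rodent generations.

Choosing the longest alignments does favour long, well-expressed and often conserved genes. However, those genes share the same species history as the rest. To change the consensus, length would have to be associated with one particular wrong topology across a large share of 2,958 loci. Its likelier effect is to reduce estimation noise, so moving the cutoff should alter support percentages slightly while leaving the order intact.

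The method also relies on the substitution model coping with unequal rates. Rodents evolve quickly, so long-branch attraction could mislead some genes. At this depth, though, coding sequences retain ample signal, and likelihood analysis with six non-rodent outgroups should keep such errors in the minority.

The expected order is guinea pig branching first, then blind mole rat as sister to the mouse and rat pair: (guinea pig, (blind mole rat, (mouse, rat))). A large majority of genes should recover those groupings, but some will disagree through limited signal, alignment errors, hidden paralogy or occasional lineage sorting, often with weak bootstrap support. The Consense values will count the gene trees containing each clade, so they should be reported as gene agreement, separately from the bootstraps.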